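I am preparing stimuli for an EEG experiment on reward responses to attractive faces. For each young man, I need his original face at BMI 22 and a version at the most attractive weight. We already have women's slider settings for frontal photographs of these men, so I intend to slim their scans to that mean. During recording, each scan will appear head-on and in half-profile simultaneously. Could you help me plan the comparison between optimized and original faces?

First, find the preferred weight again using the exact display that you will show during recording. An optimum from frontal photographs is likely to be about one and a half BMI units too light for two-view scans. Your originals may already be near the peak, so slimming them could erase or reverse the intended attractiveness contrast.

For planning, take the photographic mean plus 1.4. Then ask pilot raters to adjust both versions in randomized blocks, with fifteen steps over ±4 units. Average their paired differences and test each format against 22. New raters from a similar pool are fine, as they affect the answer far less than the display does. The pilot matters because the offset is known only from a small set of young white male faces.

If scan settings center on 22, shift the slider range and see whether the chosen BMI holds, since indifference also yields a midpoint mean. If it holds, use the originals as your attractive condition and compare them with clearly lighter and heavier versions. Confirm that ordering with ratings before recording.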